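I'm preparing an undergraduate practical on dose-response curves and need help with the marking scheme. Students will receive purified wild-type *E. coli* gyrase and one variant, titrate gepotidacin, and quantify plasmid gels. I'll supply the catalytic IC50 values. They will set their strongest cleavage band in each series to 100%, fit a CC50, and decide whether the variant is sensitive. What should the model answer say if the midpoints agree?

The standard classroom method sets each maximum to 100% and compares midpoints, which discards the amount of cleavage. A resistant gyrase variant shows no rise in gepotidacin IC50 or CC50 even though its maximal cleavage is around eightfold lower, so your scheme could reward a wrong answer.

Have students use equal enzyme concentrations, reach saturating drug and include no-drug lanes. They should express nicked plasmid as a percentage of input, subtract each enzyme's own blank, and draw both curves on shared axes. Give most marks for comparing the net plateaus.

Is this certain to work? You can rely on it to expose a cleavage loss that normalization hides. It won't tell you the cause, and a less active preparation could contribute. For that, it is worth trying a comparison at saturating drug with the enzymes matched for drug-free catalysis. If a net cleavage gap remains, that argues against a merely weak stock.

Award full credit for "sensitive" only when potency and plateau are both largely maintained, and for "evidence of resistance" when the plateau collapses.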